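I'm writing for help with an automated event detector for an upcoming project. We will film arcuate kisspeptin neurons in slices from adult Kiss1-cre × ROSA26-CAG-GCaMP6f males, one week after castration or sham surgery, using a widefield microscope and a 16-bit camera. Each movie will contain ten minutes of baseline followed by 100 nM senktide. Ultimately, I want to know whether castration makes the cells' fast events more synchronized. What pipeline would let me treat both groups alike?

Your pipeline has to begin at the microscope. In this cross, a week after castration, the neurons are severalfold brighter at rest, even though the promoter is constitutive and baseline events are no more frequent. Senktide also evokes more frequent fast events and a greater amplitude increase. At a light level that suits shams, those responses may hit the camera's maximum. Separate events would then merge into flat stretches, corrupting both event timing and synchrony, and no detector could recover them.

1. Try two or three mice from each group at one setting that leaves resting images unsaturated. Measure quiet-period fluorescence above background, apply senktide, and examine individual raw pixels, since a cell's average can hide clipping.
2. Use one setting throughout only if stimulated castrated slices remain in range and sham events are well above noise. Otherwise, keep exposure and gain unchanged and set the LED for each slice to produce similar baseline histograms. Hold the 90th percentile below 20,000 counts. Castrated tissue will need roughly a third of the sham setting, or considerably less.
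3. Save the delivered power with each movie and compare bleaching across groups. Shams will get more light if you match baselines, and shared fading can inflate correlations. If you also want resting brightness, add an image of every slice at one fixed, nonsaturating setting.
4. Register the movies, subtract background, correct drift, and compute (F − F0)/F0 using event-free baseline for F0.
5. Detect onsets with one rule, and check it against hand-scored traces from both groups. Normalization doesn't guarantee equal sensitivity, because resting calcium, if it differs, changes the ratio.
6. Count coincident onsets relative to time-shifted traces, since frequent events coincide more often by chance. Summarize by mouse.

Complete the first two steps now, and tune the detector only on unclipped movies.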